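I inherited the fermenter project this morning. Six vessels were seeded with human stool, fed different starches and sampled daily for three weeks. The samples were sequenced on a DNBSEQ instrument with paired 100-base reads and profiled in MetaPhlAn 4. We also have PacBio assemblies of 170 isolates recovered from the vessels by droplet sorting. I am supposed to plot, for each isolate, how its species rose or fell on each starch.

Most people would start by giving each assembly its nearest species-level genome bin (SGB) and pulling that row. But MetaPhlAn built those rows from marker genes. Even with matching databases, it can report every isolate of a bin under another SGB, however good my assemblies are. I would be plotting false zeros or a neighbour's curve.

So FastANI against that release's centroids gives me only provisional labels, at above 94% identity and 30% aligned fraction. With 170 genomes, I can test them all, strong matches included. I will simulate tenfold coverage of paired 100-base reads from each separately, then profile them with the fermenter run's version, database and settings. Each should give one dominant SGB; several would suggest contamination or ambiguous markers.

Then I will cross-tabulate. Agreements stay, bins that consistently disagree take MetaPhlAn's label, and mixed bins get settled genome by genome. FastANI failures also take MetaPhlAn's label, or drop out if there is none. I will keep both labels and join on the printed identifier, suffix included. Anything undetectable from its own reads gets marked unknown.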